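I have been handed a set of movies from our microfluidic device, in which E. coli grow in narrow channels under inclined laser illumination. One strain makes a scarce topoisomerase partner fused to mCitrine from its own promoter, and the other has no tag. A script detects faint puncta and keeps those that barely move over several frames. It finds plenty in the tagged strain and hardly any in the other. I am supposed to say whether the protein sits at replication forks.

What would this script find if mCitrine were attached to nothing? The untagged movies cannot tell me. Free fluorophore can yield apparently stationary puncta, in fork-like places, in something like three cells out of ten, even with a nearly empty blank. Channels and automated scoring do not rule that out, and nobody has validated this script for single-molecule tracking. Other groups' experience is mixed, so I need to test our setup.

My first job is therefore to build a strain with only mCitrine behind the same promoter and translation signals. I will compare brightness and growth, then run both strains with identical settings on several days. I will believe only an excess that clearly outstrips the daily scatter.

Next I need washed stationary-phase cells in salts, checked for lack of growth. If the excess survives there, it could reflect nonspecific DNA binding or slow diffusion.

Finally, I should image tagged DnaX and HolA, at roughly three copies and one per fork. If only DnaX clears background, a negative result cannot exclude one or two bound molecules.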